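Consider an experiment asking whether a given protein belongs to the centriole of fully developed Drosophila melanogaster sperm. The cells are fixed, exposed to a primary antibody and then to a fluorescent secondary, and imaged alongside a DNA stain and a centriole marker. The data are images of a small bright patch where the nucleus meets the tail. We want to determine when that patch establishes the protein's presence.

Write the patch as: signal = target binding + stray primary binding + stray secondary binding + autofluorescence.

With most tested goat or donkey IgG secondaries, the third term alone creates a patch here, so colocalization cannot establish the first. Remove that term by detecting with chicken IgY or alpaca VHH. Because evidence for these is limited, verify that the secondary alone leaves the site blank. Because earlier stages can lack the third term anyway, verify this on mature sperm. Any mammalian IgG primary might contribute the second term, so avoid one or include matched nonimmune IgG.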